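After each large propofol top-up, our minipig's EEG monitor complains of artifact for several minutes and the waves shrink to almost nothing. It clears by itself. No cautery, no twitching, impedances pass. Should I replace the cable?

No, keep the cable for now. This is most likely real EEG suppression from the propofol, which some monitors can flag as artifact, possibly because background noise dominates such a small signal. A faulty cable wouldn't wait for each bolus and then recover as the drug redistributes. The flagging is inconsistent and may differ by monitor, drug and species, so check it on your setup.

To confirm it and deal with it:

1. Watch the raw trace at high gain during the next top-up that's needed. Flat stretches broken by bursts, gradually merging into continuous activity, indicate suppression. The warning should clear as that activity returns, with the electrodes untouched. Small regular blips matching the heartbeat are ECG showing through, which can also trigger the warning.
2. Check blood pressure, SpO2 and end-tidal CO2 at the same time. Large boluses can cause hypotension and apnea, and poor perfusion deepens suppression, so treat those promptly. Don't give more propofol on the strength of an index reading during the warning.
3. Try a third to a half of the usual top-up, given over about a minute to effect, or switch to an infusion. Shorter or absent flat stretches would support the explanation. Judge by the trace and suppression ratio, since heavy suppression can occur without an artifact warning. If top-ups are prompted by surgical stimulation, review the analgesia.

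Mark the bolus times and keep those minutes in your data, labeled as suppression once confirmed, because dropping them would make the anesthetic look lighter than it was. Try a spare cable only if dropouts also occur between doses or when you gently flex the lead.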